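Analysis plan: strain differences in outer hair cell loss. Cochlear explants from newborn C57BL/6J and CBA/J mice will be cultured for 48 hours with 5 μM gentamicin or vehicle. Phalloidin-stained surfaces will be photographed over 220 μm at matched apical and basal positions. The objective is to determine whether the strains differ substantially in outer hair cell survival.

Bundle counts will serve as the survival measure. Confirming a body beneath each bundle is necessary after cisplatin, which can decapitate enough hair cells to inflate surface counts. These cultures receive gentamicin, which seldom leaves such remnants at this dose and duration, so phalloidin alone is adequate.

An observer blinded to strain and treatment will count outer hair cell bundles. For each strain and position, survival will be 100 × mean treated count / mean vehicle count. Strain differences will be reported with confidence intervals, using animals as replicates.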